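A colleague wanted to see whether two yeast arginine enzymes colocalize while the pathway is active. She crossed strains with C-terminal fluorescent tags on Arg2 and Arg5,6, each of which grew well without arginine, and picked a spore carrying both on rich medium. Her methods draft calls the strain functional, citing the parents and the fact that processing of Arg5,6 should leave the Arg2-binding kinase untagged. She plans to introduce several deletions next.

Neither argument establishes function. These individually tolerated tags can jointly create an arginine requirement despite that processing, so known contacts cannot clear the pair. Rich medium would conceal the problem.

She should spot washed, serially diluted cells of the untagged strain, both parents and independent double-tagged spores on rich, minimal and arginine-supplemented (1 mM) minimal plates. Failure of only the doubles, rescued by arginine, calls for retagging and retesting. Simply feeding arginine would repress the pathway she wants to watch. Each deletion needs its own panel, because genotype can change which pair fails.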